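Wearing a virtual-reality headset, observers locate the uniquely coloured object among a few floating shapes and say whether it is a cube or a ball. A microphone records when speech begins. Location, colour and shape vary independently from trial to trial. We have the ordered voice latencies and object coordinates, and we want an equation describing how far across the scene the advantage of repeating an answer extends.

A hasty "no spread", based on consecutive trials, would miss any transfer emerging from older answers.

Suppose the answer k trials back leaves a trace R_k, worth +0.5 if matching and −0.5 otherwise. Forgetting multiplies it by λ^(k−1), and target separation by g(d_k). Adding eight traces gives the latency predictor H = Σ R_k λ^(k−1) g(d_k). Compare constant, zero-distance-only and exp(−d/σ) weightings by AIC.

This derivation assumes that spread never changes with age, so also estimate different-location benefits lag by lag. Delayed transfer has limited support and needs that direct check.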